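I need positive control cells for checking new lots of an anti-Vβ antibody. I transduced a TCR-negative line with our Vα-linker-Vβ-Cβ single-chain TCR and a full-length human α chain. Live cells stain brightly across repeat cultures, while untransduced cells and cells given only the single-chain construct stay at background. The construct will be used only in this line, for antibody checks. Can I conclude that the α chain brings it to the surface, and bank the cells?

Yes, your controls support that conclusion. Rescue by a lone α misleads when it is used to predict mispairing in T cells, where β chains and supplied Cα compete for the partners. Your construct will stay in the very line you measured, so there is no missing competition to account for. Expand the cells, confirm that staining holds over several passages, and freeze aliquots. Test each new antibody lot beside the current one at the same concentration, gating on live cells and keeping untransduced cells as the negative control.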